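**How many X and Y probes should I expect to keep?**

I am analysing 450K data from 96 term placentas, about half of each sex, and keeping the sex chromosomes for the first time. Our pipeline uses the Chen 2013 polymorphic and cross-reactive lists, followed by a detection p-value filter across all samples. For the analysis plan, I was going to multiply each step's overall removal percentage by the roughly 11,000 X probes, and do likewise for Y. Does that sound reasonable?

**Best answer**

That quick calculation could credit you with removing over a thousand polymorphic X probes when you would really remove none. The Chen polymorphic file has nothing on X or Y, so your plan would describe a cleanup that never happened.

Get the numbers by merging each file with the manifest on probe ID, removing duplicates and tabulating the chromosome column. Read an X count of zero as absent coverage. Then pick a recent variant annotation that does have X entries. With a minor allele frequency cutoff of 1%, budget for about 150–180 X probes. A handful on Y, or even none, is normal. Lists define polymorphism differently, so your own tally is the one to publish, along with the version and cutoff.

You can keep Chen's cross-reactive file, which includes both chromosomes. Lists of that kind flag roughly 800–1,300 X and 115–175 Y probes.

Also, judge Y detection only in the XY placentas. The others measure background there, and pooling them would discard most of your Y probes.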